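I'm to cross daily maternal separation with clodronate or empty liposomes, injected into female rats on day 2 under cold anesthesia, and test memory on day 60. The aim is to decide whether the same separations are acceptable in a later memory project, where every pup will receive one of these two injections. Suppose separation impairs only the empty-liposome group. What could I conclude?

My controls are themselves treated. When a control treatment disturbs the system being studied, an insult can look harmful by itself although it only does harm in combination. Empty liposomes can alter newborn microglia, so this deficit might need both separation and the injection. If I were making a claim about separation alone, I'd want saline and uninjected pups under both rearing conditions.

But which animals is the decision about? Every pup in the later project gets one of these same injections. Even if the deficit depends entirely on liposomes, the liposomes will be there next time too. No result in uninjected rats could change my advice.

I'll run the four groups as planned. Given that result, I'll report that separation impairs memory in females given empty liposomes, and recommend leaving it out of the project.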